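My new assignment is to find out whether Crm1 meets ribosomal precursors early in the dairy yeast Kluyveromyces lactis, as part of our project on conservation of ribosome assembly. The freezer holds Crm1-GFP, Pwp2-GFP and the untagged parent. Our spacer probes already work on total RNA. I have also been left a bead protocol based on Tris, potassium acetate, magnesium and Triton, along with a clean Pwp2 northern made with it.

A band on a pulldown northern arises only if the RNA stays linked to the bait through hours of binding and washing. Different links need different conditions, so the Pwp2 blot can't vouch for Crm1. In Saccharomyces cerevisiae, the inherited buffer handles assembly factors well yet can cost Crm1 every precursor, right back to nucleolar 35S. An exportin buffer recovers 35S, 27S and 20S there with no Ran added. Buffer choice is therefore my biggest decision.

First, I'll mix 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and protease inhibitors. I don't know which difference matters, so I won't trim the recipe.

Second, growing cultures get five minutes of chilling with 0.1 mg/ml cycloheximide. I'll break them in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and the same cycloheximide concentration, then clear the lysates.

Third, 15 A260 units in 250 µl go into 500 µl of phosphate buffer with RNase inhibitor and enough NP-40 Alternative for 0.2% overall. A twin aliquot goes through the inherited buffer, because the evidence is modest and comes from another species.

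Fourth, each sample spends two hours at 4°C on 25 µl of anti-GFP beads. The phosphate samples get four washes in phosphate buffer with 0.2% NP-40.

Fifth, I'll check bait on a fifth of the beads and take RNA from what remains.

I want Crm1 to beat the untagged parent for pre-40S and pre-60S RNAs. Without those cargoes, I can't call missing early RNA a species difference. Pwp2 should stay restricted to the equivalents of 35S and 23S.

Finally, I'll confirm any early signal by isolating Pwp2 from 80–90S sucrose fractions and probing for Crm1, against light fractions. That gradient keeps its magnesium, since an EDTA pulldown can't tell me the particles are whole.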